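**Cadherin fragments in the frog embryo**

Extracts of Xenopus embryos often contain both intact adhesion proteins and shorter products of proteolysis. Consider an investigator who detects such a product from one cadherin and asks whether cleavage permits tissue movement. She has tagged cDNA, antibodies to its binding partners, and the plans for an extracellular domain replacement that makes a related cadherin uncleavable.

Resistance must be established separately for each protein. A borrowed replacement can leave cleavage intact while disrupting a partner's binding, creating defects that are mistaken for blocked shedding. Evidence for this comes from fly Robo3 in culture, so cadherins need direct testing. First locate the cut, for instance by mass spectrometry of the fragment's new terminus. Then make small local changes. At matched expression, require a lower value of fragment / (fragment + intact protein), less released ectodomain, preserved partner co-immunoprecipitation, and normal surface regulation. Finally, confirm resistance in embryos.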